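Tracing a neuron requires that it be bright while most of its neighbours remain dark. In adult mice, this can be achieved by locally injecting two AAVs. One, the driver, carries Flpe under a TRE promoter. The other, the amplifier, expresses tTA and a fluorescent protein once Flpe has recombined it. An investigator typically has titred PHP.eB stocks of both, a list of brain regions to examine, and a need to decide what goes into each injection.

Choose the mixture separately for each cell type. An infected neuron lights up only if leaky Flpe expression recombines an amplifier and starts positive feedback. Because leakiness, promoter activity and genome copy number differ between cell types, no single dilution serves the whole brain.

Calculate the driver:amplifier ratio as (driver titre × driver volume ÷ dilution factor) ÷ (amplifier titre × amplifier volume). Begin at 1:10,000–1:1,000 for CA1, about 1:300 for cortex and about 1:30 for Purkinje cells. A hippocampal recipe thus gives Purkinje cells 30–300 times too little driver.

Hold the amplifier at about 60% of the volume, since activation drops nonlinearly as genomes per cell decline. Vary only the driver, testing roughly threefold above and below the starting point in replicate, and include a constitutive infection marker of another colour. Inject about 250 nl, wait three weeks, and select the ratio that gives separable arbors just outside the injection centre.

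The Purkinje value rests on limited evidence, so confirm it with your own stocks. It does not transfer to Cre-based drivers.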